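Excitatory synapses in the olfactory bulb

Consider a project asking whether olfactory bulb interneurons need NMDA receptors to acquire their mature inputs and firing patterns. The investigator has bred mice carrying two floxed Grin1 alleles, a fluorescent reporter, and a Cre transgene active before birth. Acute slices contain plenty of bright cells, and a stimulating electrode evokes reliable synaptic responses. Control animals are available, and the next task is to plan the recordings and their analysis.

Measure NMDA receptor function in each fluorescent cell before counting it as a knockout. Fluorescence shows that the reporter recombined, but the cell may still have working receptors. Among hippocampal neurogliaform cells, expect the Htr3A-Cre BAC driver to abolish synaptic NMDA current in roughly a quarter and leave half with NMDA/AMPA ratios above 1. Waiting until the third postnatal week does not help. Yet Nkx2.1-Cre gives almost total loss with the same allele. These estimates rest on little evidence, so a new driver or tissue needs its own pilot.

1. Block GABA receptors and record the peak AMPA current at −70 mV. Then block AMPA receptors and record the peak NMDA current at +50 mV without changing the stimulus. Divide NMDA by AMPA, and confirm a subset with AP5.

2. Plot the full range of ratios in controls of matching age and lineage, and take its lower limit as the cutoff.

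3. Divide the number of affected cells required by the fraction affected in the pilot. If half are affected, obtaining 15 takes about 30 recordings.

4. Plot each outcome against the ratio, and analyze the two sides of the cutoff separately. Averaging an even mixture hides about half the effect.

5. Use labeled cells above the cutoff, together with unlabeled cells of the same type, as controls inside mutant slices. If both look like wild type while low-ratio cells differ, the effect is probably cell autonomous. If all shift together, suspect the network.

6. For firing experiments in which the ratio is unavailable, validate a proxy, such as spontaneous event rate, in cells with both measurements. Never test the variable used for selection as an outcome.

Inspect absolute NMDA currents as well, since receptor loss can double AMPA currents and so depress the ratio. The classes describe function and do not prove genotype. If the pilot shows uniform loss, the labeled cells can be analyzed together.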